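When measuring induced clustering of purified CaMKII holoenzymes by sedimentation, it is natural to spin at 16,000 × g, which works for CaMKIIα. For CaMKIIβ, that spin gives a false negative. With 0.5 µM homomeric rodent β (the major adult-brain splice variant), induction by Ca2+/calmodulin and ADP at pH 6.4 barely increases the pellet at 16,000 × g, but clearly increases it at 100,000 × g. The β isoform responds less than α at both forces.

One possible explanation is that β clusters are smaller or less dense and sediment more slowly. This isn't established, and the inducing conditions might also make free holoenzymes pellet more readily at high speed. Weaker but real β clustering does occur in cultured hippocampal neurons lacking α.

Use the harder spin for β. The preparation and induction conditions below work with it.

1. Pre-clear the stock at 100,000 × g for 45 min at 4 °C.
2. Incubate 0.5 µM kinase for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP in 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Prepare non-induced controls at pH 7.4 with 50 mM EGTA, omitting calcium, calmodulin and ADP.
3. Spin both at 100,000 × g for 30 min at 4 °C. To compare isoforms, include α and parallel 16,000 × g spins.
4. Immunoblot the pellets and supernatants, and express induced pelleting relative to the control spun at the same force.

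The pH 7.4 control measures background only in its own buffer, so add a pH 6.4 EGTA control before attributing the increase to Ca2+/calmodulin and ADP. Use light scattering or electron microscopy before claiming anything about cluster size.

The 16,000 × g spin is still right for α. It also detects β in co-expressed α/β heteromers, and when 0.5 µM β is mixed with 1.5 µM α, but it shows no clear β increase when each isoform is at 0.25 µM. Use pure β to measure its own tendency to cluster. Don't assume that the same force dependence holds for pure β above 0.5 µM, other splice variants or other proteins, although 100,000 × g with matched controls is the place to start in similar assays.

A positive α control at 16,000 × g does not show that the spin can capture β clusters. Before concluding that CaMKIIβ does not cluster, spin it at 100,000 × g.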